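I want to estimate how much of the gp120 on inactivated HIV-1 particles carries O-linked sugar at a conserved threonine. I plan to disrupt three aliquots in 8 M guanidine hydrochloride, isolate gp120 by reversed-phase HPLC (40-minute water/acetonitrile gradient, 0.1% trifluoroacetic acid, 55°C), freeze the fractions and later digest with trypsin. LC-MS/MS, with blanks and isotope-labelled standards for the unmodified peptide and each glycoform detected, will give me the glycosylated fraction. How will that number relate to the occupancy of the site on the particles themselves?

It should closely estimate the site's average occupancy on the particles' gp120. Guanidine unfolds the protein and stops enzymes without removing covalently attached sugars. The warm, acidic HPLC step might seem risky, but 40 minutes at roughly pH 2 and 55°C is far too mild to break the GalNAc–threonine bond. It may remove a little sialic acid, which converts one glycoform into another while leaving the site occupied.

Your matched standards correct for the different ionization of glycosylated and bare peptides. With the whole gp120 peak collected and fully digested, divide the summed glycoforms by that sum plus the unmodified peptide, and report the spread across aliquots as analytical precision.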